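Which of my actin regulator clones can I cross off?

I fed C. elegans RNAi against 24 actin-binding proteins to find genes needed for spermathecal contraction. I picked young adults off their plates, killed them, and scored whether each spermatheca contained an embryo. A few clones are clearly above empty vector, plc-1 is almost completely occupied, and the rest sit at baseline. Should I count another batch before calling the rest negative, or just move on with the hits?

Move on with the hits, but film the others before crossing them off. Your worms were crawling until they died, and some knockdowns that look normal that way can fail most transits when held still. Body movement may push embryos out of a feeble spermatheca, in which case a second batch would get the same help.

Mount live young adults on 5% agarose with 0.05 µm polystyrene beads. Record the first ovulation at one frame per second until the embryo exits or 30 minutes pass. Count trapping, return to the gonad arm, and retention despite an open valve as failures, and time entry, dwell and exit as well.

Five worms per clone will usually reveal a severe defect. Go to ten or more if anything looks odd. Use Fisher's exact test against identically mounted controls, which should nearly always succeed. Cross a clone off only if both assays look normal. If microscope time runs short, film paralogs and partners of your hits first and mark the remainder unresolved.

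Nobody knows how common these misses are, and the movement explanation is untested, so call any new hit "defective under immobilization."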